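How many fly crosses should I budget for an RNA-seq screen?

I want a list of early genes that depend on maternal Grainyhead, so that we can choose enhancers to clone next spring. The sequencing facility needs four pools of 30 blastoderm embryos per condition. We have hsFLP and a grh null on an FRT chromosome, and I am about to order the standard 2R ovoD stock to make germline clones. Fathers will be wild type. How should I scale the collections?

The common 2R ovoD chromosome is lethal over grh alleles, so your cross would give essentially no mothers at any scale. The transgene probably disrupts grh, although that is inferred rather than mapped.

Order a maternally expressed GFP chromosome with the same FRT as your allele instead. Cross those males to hsFLP; FRT grh/CyO virgins and heat-shock the larvae, starting with 37°C for one to two hours on two consecutive days. Mate the grh/GFP virgin daughters to your wild-type males, then hand-pick nonfluorescent embryos for extraction. Heterozygous germlines put GFP into every egg, so dark embryos come from mutant clones. Check that mothers given no heat shock lay essentially only fluorescent eggs.

Sorting will dominate your budget, because nonrecombinant germlines keep laying. Run a pilot to measure the dark fraction, f, and the fraction recovered at the right stage, s. Your four mutant pools require screening 120/(f × s) embryos.

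If you later add mutant fathers, don't assign genotypes by missing ftz-lacZ expression. That balancer marker may go undetected without maternal grh.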